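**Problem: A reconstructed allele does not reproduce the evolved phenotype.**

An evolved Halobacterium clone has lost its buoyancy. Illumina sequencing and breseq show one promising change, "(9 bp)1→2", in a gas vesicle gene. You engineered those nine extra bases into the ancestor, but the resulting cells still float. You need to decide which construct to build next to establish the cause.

**Likely cause:** The construct may lack most of the real mutation. Many insertion sequences duplicate their target on arrival. Short reads cannot span the element, and breseq may list the duplication alone. Three extra codons can leave a protein working where a kilobase of inserted DNA would destroy it.

**Remedy:** Establish the evolved allele's structure before building anything else.

1. Amplify the locus from the ancestor, evolved clone and reconstruction with unique flanking primers. Allow enough extension time for several kilobases.
2. Compare the products. An element typically adds 0.5–2 kb, occasionally over 3 kb, whereas nine bases barely move a band.
3. If the evolved product is enlarged, Sanger-sequence both ends to identify the element, its orientation and its flanking repeats.
4. Transfer that entire allele into the ancestor. Alternatively, test loss of function by deleting the gene and complementing it.

If sequencing shows only two adjacent copies, your original construct was faithful, and you should investigate other candidate mutations.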